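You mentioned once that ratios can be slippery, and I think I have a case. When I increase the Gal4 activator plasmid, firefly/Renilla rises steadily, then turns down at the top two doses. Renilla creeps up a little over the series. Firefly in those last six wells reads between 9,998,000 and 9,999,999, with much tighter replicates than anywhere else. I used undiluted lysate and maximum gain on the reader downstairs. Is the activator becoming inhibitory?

Almost certainly not. Your firefly readings have hit the reader's ceiling. Values crowded just under 10,000,000 with unusually tight replicates are what saturation looks like. Once firefly can't read any higher, the slowly rising Renilla pulls the ratio down, which gives you the apparent downturn.

- If you have lysate left, dilute it 1:10 and 1:100 in the same lysis buffer and read with fresh substrate. Rerun the whole series so that every dose is measured alike.
- Alternatively, lower the gain until the brightest well reads at about a tenth of the ceiling. Check that Renilla and your lowest firefly samples stay well above background.
- Run a twofold dilution series of the brightest lysate to find where the signal halves properly. Readers can lose linearity before they max out, so the doses just below the top may be compressed too.

The six saturated values can't be corrected afterwards, so if the lysate is gone, repeat the transfection and test one top-dose well before reading the plate. Using less firefly reporter will also help.

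Strong Gal4 activators can squelch at high doses, but I'd only believe that if raw firefly itself falls when measured in the linear range. Plot both channels separately, since the Renilla creep may mean the activator is mildly stimulating your control promoter, which would understate the induction.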